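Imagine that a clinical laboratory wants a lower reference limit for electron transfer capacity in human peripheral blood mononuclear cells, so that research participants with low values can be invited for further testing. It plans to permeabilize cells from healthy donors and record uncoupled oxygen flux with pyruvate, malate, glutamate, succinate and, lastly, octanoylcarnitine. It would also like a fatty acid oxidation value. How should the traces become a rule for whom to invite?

The usual approach builds the limit from each donor's final plateau, but that plateau need not be the maximum. In these cells, flux on NADH-linked substrates plus succinate can drop when 0.5 mM octanoylcarnitine is added after uncoupling.

To see how this reaches the decision, write a person's capacity before the addition as E and any subsequent fractional drop as f. The final reading is

J = E(1 − f).

Let L be the chosen lower percentile of healthy E values, and L′ the same percentile of healthy J values. Drops among the donors can pull L′ below L. A participant with no drop and a capacity between those limits would then be missed. Conversely, someone with normal capacity would be flagged whenever

f > 1 − L′/E.

The errors would cancel if everyone shared the same f. Neither the size nor the frequency of the drop is established, so the laboratory cannot assume this or apply a correction factor. It should obtain E directly.

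1. Supply the permeabilized cells with 5 mM pyruvate, 2 mM malate, 1 mM ADP and 10 µM cytochrome c.
2. Titrate CCCP to the highest flux, then add 10 mM glutamate and 10 mM succinate.
3. Leave out octanoylcarnitine. Define E as this plateau per million cells, and state the substrates beside it.
4. In a parallel, coupled chamber, add 1 mM ADP and 0.1 mM malate and record flux M. Add 0.5 mM octanoylcarnitine, then 10 µM cytochrome c, and record flux C. Fatty acid oxidation is C − M.
5. Calculate L from the healthy donors' E values, conventionally as the 2.5th percentile.
6. Measure participants by the identical procedure, and invite those whose E falls below L.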